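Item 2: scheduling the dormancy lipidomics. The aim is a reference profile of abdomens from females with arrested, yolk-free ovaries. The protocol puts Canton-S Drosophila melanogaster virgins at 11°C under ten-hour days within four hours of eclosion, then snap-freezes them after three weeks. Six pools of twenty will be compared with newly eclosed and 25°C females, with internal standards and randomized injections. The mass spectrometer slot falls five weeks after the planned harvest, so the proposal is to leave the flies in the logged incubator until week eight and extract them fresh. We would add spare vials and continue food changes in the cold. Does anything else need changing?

The flies in the original protocol have spent three weeks in the cold, and the ones you would extract will have spent eight. The logger can show that temperature and day length held, food changes guard against starvation and drying, and spare vials cover deaths. Internal standards and randomized injections take care of much of the analytical variation. But none of these tells you that the ovaries are in the same state at both ages, and that state is what defines your reference.

Dormancy in melanogaster is shallow. At 11°C, ovarian development is strongly slowed, but it is not locked, and over a long stay females can begin depositing yolk without any warming or change in photoperiod. I can't say what fraction of your Canton-S would have done so by week eight, but you couldn't assume it was small. An abdominal extract would feel this directly, because yolky oocytes accumulate triacylglycerol and phospholipid, and provisioning them alters the fat body too. With twenty females per pool, escapers could be spread through all six pools, giving tight replicates of a mixed state and pulling the profile towards the 25°C females. Selecting yolk-free flies at week eight wouldn't fully rescue it, since they would be a selected subset with five more weeks of ageing and drawing on reserves.

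What you gain by waiting is freedom from storage. Oxidation and lipolysis are real concerns, but they are slow in intact, snap-frozen flies kept sealed at minus 80°C, and five weeks should matter far less than the same period of continued metabolism. Your protocol already calls for freezing, so little is being given up.

Keep the three-week harvest and let the flies wait for the instrument in the freezer. Freeze the newly eclosed and 25°C females the same way at their intended ages, and extract all groups together, so that storage doesn't become a difference of its own. The spare vials and extra food changes can then come off the schedule.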